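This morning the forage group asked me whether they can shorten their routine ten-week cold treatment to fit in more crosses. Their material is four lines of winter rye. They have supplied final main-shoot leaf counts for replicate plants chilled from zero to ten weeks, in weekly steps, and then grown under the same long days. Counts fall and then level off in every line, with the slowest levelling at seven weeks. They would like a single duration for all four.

What I need is the point where extra cold stops advancing the switch to flowering, so the leaf counts have to track that switch. In timothy they often fail to, and a level curve can conceal a strong effect on heading. For that grass I would ask for heading records and tiller scores at a stated daylength. Winter rye is a cereal, however, and final leaf number is an established measure of its vernalization. The decline followed by a plateau is just what I would expect.

I will go ahead with the counts. For each line I will fit a falling segment joined to a horizontal one, read off the week where they meet, and check the uncertainty against the scatter among replicates. A shared treatment has to satisfy the line with the latest breakpoint, rounded up to a whole week. On these data that points to seven weeks at their present cold room settings, which frees three weeks of cold room time per batch.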